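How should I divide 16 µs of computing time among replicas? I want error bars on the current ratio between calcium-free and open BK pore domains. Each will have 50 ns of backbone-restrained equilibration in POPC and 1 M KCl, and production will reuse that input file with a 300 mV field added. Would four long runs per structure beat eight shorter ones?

Reusing that file carries a preparation constraint into the measurement. Replicates estimate random scatter, so when all are barred from the same relevant motion, adding more just tightens the error bars around a biased value.

Your calcium-free pore has to draw its inner helices together to shed cavity water and stop conducting. With the inherited restraints, either schedule will give a ratio near one, making a non-conducting pore appear open.

Budget for releasing the protein first. After equilibration, delete all protein position restraints and run each structure for at least 200 ns without the field. Then run six unrestrained 1 µs replicas apiece. That leaves over 3 µs for extending or repeating the relaxation. Start production only once cavity water and helix spacing have levelled off, and calculate your ratio and its uncertainty from the unrestrained replicas alone.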